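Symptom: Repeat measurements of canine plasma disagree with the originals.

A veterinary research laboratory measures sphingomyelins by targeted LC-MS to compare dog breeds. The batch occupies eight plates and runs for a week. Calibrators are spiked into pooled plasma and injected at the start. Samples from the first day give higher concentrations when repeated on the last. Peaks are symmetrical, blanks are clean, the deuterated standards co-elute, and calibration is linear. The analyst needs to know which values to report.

Likely cause: The calibration slope may have changed during the week. A lipid's response relative to its own deuterated analogue is not always constant, particularly among sphingolipids. An old curve scales results by about the present slope divided by the old one. Neither peak quality nor linearity tests for this.

Remedy: The essential change is to quantify each injection against standards run near it. A single fit through several days' standards would preserve the trend.

1. Rebuild the sequence with at least one complete calibration series per 96-well plate, at even intervals, and preferably a closing series. Randomise breeds throughout.
2. Space about six pooled quality controls (QCs) across each plate, with at least one per 20–30 samples.
3. Fit R = a + bC to each series alone, where R is the analyte/internal-standard area ratio and C is concentration. Weight by 1/C.
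4. Require r² above 0.99 and a minimum of six standards within 25% of nominal. These are discovery limits, and regulated assays need stricter ones.
5. Assign each sample and QC to the passing curve nearest in injection time on the same instrument.
6. Calculate C = R/b, provided blanks remain negligible. The intercept of a spiked-plasma curve contains endogenous lipid and should not be subtracted. For an analyte-free matrix such as 2% albumin, use C = (R − a)/b.
7. Graph slopes and QC concentrations against injection time for each lipid class, and compare QC CVs from single-curve and nearest-curve processing. Corrected QCs should have no trend, no steps and a CV within 25%. Combine curves only when slopes and QCs are stable.

Existing results: Without nearby curves or QCs showing stability and adequate precision, remeasure the disputed samples in interleaved replicates beside fresh calibrators. The relative difference between two single readings has a standard deviation near √2 × CV, or 28% at a CV of 20%.

Limits: Evidence for the size of the benefit is thin, so judge it from step 7. This approach has not been shown to beat QC-based smoothing such as LOESS.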